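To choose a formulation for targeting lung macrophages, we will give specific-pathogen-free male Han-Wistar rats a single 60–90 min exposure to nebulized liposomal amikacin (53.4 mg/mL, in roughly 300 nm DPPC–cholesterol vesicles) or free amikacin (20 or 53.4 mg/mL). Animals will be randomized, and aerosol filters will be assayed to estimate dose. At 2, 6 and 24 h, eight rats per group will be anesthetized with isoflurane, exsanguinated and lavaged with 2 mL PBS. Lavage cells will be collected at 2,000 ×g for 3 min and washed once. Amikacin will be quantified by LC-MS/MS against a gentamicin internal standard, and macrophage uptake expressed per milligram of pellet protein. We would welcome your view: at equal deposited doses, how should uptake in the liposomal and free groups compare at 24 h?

At equal deposited doses, the liposomal group should show clearly more amikacin per milligram of pellet protein at 24 h, probably by severalfold, although the exact ratio must be measured.

Free amikacin is a polar polycation that enters cells slowly, and much of it will be absorbed from the airspaces and cleared by the kidneys within hours. Liposomes keep the drug in the lung longer, and alveolar macrophages readily ingest 300 nm vesicles, each carrying a concentrated load that then leaves the cell slowly.

The pellet is unsorted, so it represents macrophages only if they dominate it. In specific-pathogen-free rats they normally make up roughly 90% or more of lavage cells. Changing that would take a substantial inflammatory influx, which is unlikely after one exposure to amikacin and lipids native to surfactant. Even a fall from 95% to 85% in one group would shift the result by only around 10%, far less than the expected difference. The pellet is therefore a sound measure of macrophage uptake for choosing between these formulations.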